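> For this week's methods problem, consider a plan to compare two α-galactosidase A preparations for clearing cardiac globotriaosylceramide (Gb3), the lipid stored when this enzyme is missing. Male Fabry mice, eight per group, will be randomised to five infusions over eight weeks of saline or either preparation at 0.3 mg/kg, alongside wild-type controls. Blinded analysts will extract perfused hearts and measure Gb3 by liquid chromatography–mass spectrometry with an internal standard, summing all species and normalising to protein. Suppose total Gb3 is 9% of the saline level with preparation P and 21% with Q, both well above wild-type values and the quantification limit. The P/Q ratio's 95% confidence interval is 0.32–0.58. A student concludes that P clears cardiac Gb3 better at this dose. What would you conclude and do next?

Let's see whether P could leave less than half as much measured Gb3 as Q without really doing better in the heart. Blood lipid could mislead us if P merely cleaned up plasma, but the hearts are perfused. Unequal recovery or analyst expectation could too, but we have an internal standard and blinding. And both groups sit well above wild type and the quantification limit, so we aren't taking a ratio of two background signals.

Could the lipid just have shifted between forms? Following one acyl species would leave that open, but all are summed. Conversion to lyso-Gb3 is a poor explanation as well, since that pool is known to be much smaller and this enzyme removes galactose, leaving the acyl chain alone. Leftover enzyme might digest Gb3 after harvest, but it needs acidic conditions and an activator protein or detergent, and extraction solvents stop it. I find that an unlikely source of a twofold gap.

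Then there is location. Infused enzyme generally reaches vascular and interstitial cells more easily than cardiomyocytes, and a homogenate cannot say which cells were cleared. That would undermine a claim about muscle cells or cardiac function, but the student has claimed only cardiac Gb3, which is what was measured.

P might also have more activity per milligram, enter cells more readily or provoke fewer antibodies over five infusions. Each would be a reason why it works better at 0.3 mg/kg in these mice, so the conclusion would stand. As for luck with eight animals per group, they were randomised, and even the cautious end of the interval leaves 42% less Gb3 with P.

I agree with the student, and with good confidence. On this regimen, P leaves about 57% less cardiac Gb3 than Q, with an interval of 42% to 68%, corresponding to reductions from saline of 91% and 79%. I would run the comparison as designed and, given these numbers, report that result and take P forward.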